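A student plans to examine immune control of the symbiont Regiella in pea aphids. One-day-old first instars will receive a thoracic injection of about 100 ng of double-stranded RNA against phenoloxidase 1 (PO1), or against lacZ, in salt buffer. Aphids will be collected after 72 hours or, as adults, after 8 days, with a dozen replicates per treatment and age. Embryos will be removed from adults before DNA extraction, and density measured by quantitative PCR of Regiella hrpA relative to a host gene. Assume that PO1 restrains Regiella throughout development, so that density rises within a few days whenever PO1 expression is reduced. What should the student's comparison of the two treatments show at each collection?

Injected double-stranded RNA is cut into small RNAs that direct destruction of the matching transcript. In aphids, silencing is usually partial, develops over a few days and then weakens, so PO1 expression could be recovering by day 8. Would that erase the effect? The dose is large for a first instar, and the measurement is of bacteria accumulated over the whole period. Extra Regiella gained during the knockdown remain and keep dividing. To close the gap, PO1 activity would have to recover early and then remove or hold back the surplus within the few days left. Merely returning to the control growth rate would preserve the fold difference.

The student should therefore find a higher ratio of hrpA to host gene in PO1-treated aphids than in lacZ controls at 72 hours, and should expect it still to be higher in adults, although the gap need not keep widening. Both groups share the wound and exposure to double-stranded RNA, and removing embryos ensures that the adult values describe the injected animals themselves.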